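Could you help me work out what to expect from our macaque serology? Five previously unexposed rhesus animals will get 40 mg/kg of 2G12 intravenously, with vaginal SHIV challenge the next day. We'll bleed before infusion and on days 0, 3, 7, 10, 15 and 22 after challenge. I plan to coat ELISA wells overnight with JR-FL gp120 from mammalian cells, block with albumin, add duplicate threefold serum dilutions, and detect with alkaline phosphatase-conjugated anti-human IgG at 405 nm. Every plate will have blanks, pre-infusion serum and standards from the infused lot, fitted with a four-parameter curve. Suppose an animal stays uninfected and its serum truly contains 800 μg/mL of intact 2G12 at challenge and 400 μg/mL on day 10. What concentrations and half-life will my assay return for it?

Your assay should return about 800 μg/mL at challenge and 400 μg/mL on day 10, within ordinary ELISA error of roughly 10–20%. That is one halving in ten days, giving an apparent half-life of about 10 days over that interval.

The coating antigen would bias this only if it captured other serum antibodies or recognised circulating 2G12 differently from the standard. Mammalian JR-FL gp120 carries the high-mannose glycan cluster that 2G12 binds, and your standards come from the infused lot, so intact antibody in serum should behave just like the calibrator. Anti-human IgG does cross-react with macaque IgG, but a previously unexposed animal that stays uninfected should have no appreciable anti-gp120 antibody of its own to be retained on the plate. At these concentrations you will also be diluting serum many thousandfold to reach the working range, making nonspecific background negligible, as your pre-infusion wells should confirm.

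Read the dilutions that fall on the steep part of the standard curve, and use the values as they come.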